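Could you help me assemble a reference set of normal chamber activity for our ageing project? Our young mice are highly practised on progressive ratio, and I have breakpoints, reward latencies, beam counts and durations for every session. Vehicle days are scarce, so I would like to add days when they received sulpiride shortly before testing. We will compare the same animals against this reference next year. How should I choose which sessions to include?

Most people would first keep every session with normal breakpoint and latencies. However, dopamine antagonists can reduce spontaneous movement while sparing rehearsed actions, including reward collection. Including those days could lower your reference and hide an age-related decline.

Build the reference from vehicle days, adding more if necessary. To check sulpiride's effect, divide each beam's count by session minutes and compare drug with matched vehicle days within mice, keeping front and rear separate. Evidence for this split is limited, but lower rates would indicate an active drug however well the mice worked.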